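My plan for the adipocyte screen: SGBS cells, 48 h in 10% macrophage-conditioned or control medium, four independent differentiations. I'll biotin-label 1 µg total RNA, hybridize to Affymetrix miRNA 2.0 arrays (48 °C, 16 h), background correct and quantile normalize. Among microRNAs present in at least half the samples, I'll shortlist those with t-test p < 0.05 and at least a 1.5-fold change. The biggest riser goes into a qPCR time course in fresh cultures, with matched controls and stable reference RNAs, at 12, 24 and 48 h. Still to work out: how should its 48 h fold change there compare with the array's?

The two methods have different dynamic ranges. On the array, residual background and cross-hybridization raise the apparent level of a scarce microRNA in the controls, while bright probes can approach saturation. Quantile normalization can also trim extreme changes. These effects tend to compress ratios, whereas efficient qPCR stays proportional over several orders of magnitude.

Could the top riser simply be a false positive? If a few hundred microRNAs pass the presence filter, roughly ten to twenty could reach p < 0.05 by chance, and some might scrape past 1.5-fold. That mainly affects the bottom of the shortlist, and would threaten the leader only if it too barely cleared the cutoff. Macrophage-conditioned medium is a strong inflammatory stimulus, so the leader will probably rise severalfold across the four differentiations, which noise or normalization is unlikely to produce. Fresh cultures measured by a different chemistry already provide the independent check. Picking the largest value does inflate its estimate somewhat, but for a strong responder this is usually outweighed by array compression.

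The comparable qPCR number is conditioned medium over its matched 48 h control, normalized to the reference RNAs. The 12 and 24 h points will show when the rise begins.

At 48 h, expect qPCR to confirm the increase, with a fold change similar to or, more likely, larger than the array's. It could be several times larger if the control signal was near array background.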